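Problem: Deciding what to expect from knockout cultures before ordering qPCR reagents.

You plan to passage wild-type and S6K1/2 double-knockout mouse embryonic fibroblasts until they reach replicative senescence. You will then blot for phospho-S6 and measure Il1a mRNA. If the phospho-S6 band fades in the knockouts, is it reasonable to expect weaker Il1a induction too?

Solution: Yes. A faded band is a poor guide when RAS-induced senescent IMR90 cells are treated with LY2584702, which suppresses phospho-S6 while leaving IL1A and IL1B mRNA only a little lower. Your cultures, however, are mouse fibroblasts with both kinase genes knocked out. Genetic loss of S6K does reduce Il1a induction when these cells senesce, so the ordinary expectation holds and you need no preliminary comparison of drug and siRNA. Confirm the genotypes, order the reagents and run the experiment as designed, expecting less Il1a than in senescent wild-type cells.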